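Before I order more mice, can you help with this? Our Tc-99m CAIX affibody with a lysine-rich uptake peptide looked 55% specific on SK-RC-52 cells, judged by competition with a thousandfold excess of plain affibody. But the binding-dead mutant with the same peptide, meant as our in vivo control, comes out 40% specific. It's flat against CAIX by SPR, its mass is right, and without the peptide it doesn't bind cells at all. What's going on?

My best bet is that the competitor is suppressing CAIX-independent binding, which can happen even though it carries no peptide. Hold the mouse order, and call the 55% "blockable" for now. It isn't even a safe minimum for specific binding.

1. The competitor protein may be acting nonspecifically, by masking surface charge, associating with the peptide, or competing for weak scaffold contacts that only matter once the peptide holds the tracer at the cell surface. Block both tracers with the peptide-free dead mutant at the same concentration. If that also lowers uptake, the effect is independent of CAIX. Titrate the real competitor down to the lowest saturating dose, starting around 100 times its Kd with tracer near Kd.

2. The stock may be changing the wells. Salt, residual TFA or a pH shift can reduce cationic binding or cost you cells during washing. Test its buffer alone, ideally filtrate from a spin concentrator, and normalize counts to recovered cells. If that reproduces the drop, exchange the competitor into assay buffer.

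3. The mutant may retain weak CAIX affinity that matters once the peptide anchors it to the membrane. This is less likely, but SPR can miss it if you only tested submicromolar concentrations. Here, only active affibody would block, and only on CAIX-positive cells. You would then need an unrelated affibody of similar charge, carrying the same peptide, as your control.

One experiment should separate these. Run both tracers on SK-RC-52 and CAIX-negative cells, ideally a knockout, with no block, buffer, plain affibody and peptide-free mutant. Add cell-free wells, because cationic tracers stick to plastic and excess protein can displace them. If those wells count high, include 1% BSA and transfer detached cells to fresh tubes for counting.

Estimate specific binding as the drop plain affibody causes on SK-RC-52 minus the drop on negative cells, both as percent of added activity for equal cell numbers. This assumes similar backgrounds and complete competition, so check that the two blocked values agree and treat the result as approximate.

If competition stays ambiguous, define specificity by parental versus knockout uptake. Order the mice once the active construct shows a clear CAIX-dependent difference and the mutant doesn't.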